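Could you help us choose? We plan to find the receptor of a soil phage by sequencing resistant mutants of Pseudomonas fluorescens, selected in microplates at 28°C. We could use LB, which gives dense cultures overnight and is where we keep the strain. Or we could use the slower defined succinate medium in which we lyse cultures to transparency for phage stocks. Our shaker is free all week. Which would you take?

Your choice changes what the cells eat, and you are selecting on something that they build on their surface. Bacteria remodel that surface with their diet. If they display little of a receptor, genetically sensitive cells can escape infection and vastly outnumber the few true mutants.

You know that the phage kills in succinate, but you describe no such evidence for LB. There you might get growth in every well, overestimate resistance, and sequence ordinary parent cells. That is only a suspicion for your strain. It comes from LUZ24-like phages on P. aeruginosa PAO1, which can select receptor mutants in acetate minimal medium yet fail in LB, probably because growing LB cells carry roughly a tenth as much of the receptor polysaccharide, Psl. Results differ between labs.

Take the succinate medium, since selection needs conditions in which the parent is cleared. Check it first in your microplates: start at 10⁵ CFU/mL, with and without one phage per cell, and follow optical density for at least 24 hours, with LB alongside. Look for visible clearing and a much smaller area under the infected curve. If succinate passes, use it for the precultures, the selection, three rounds of streaking and the final resistance test.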